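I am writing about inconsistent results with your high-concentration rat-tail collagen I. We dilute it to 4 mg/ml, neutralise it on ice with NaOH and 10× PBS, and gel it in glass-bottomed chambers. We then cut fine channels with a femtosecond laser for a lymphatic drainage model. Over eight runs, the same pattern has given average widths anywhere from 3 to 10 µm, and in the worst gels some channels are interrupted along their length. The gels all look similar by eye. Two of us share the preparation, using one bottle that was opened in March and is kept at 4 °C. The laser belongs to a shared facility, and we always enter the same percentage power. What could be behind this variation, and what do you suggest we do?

The likeliest cause is variation in neutralisation, gelation and the age of the gel at cutting, closely followed by changes in the laser power reaching the sample. Gels that look alike can have very different fibril structures, and a fixed percentage does not guarantee a fixed dose. Narrow, interrupted channels suggest you are cutting near threshold, where either matters greatly. They may also have partly closed: freshly set collagen can close up as the laser's bubbles collapse, probably because it is still too weak.

To separate them, have each person prepare gels on the same day, then cut all of them in one session the next day with a ladder of powers. Differences between preparations implicate the gel. Include a freshly set gel to check whether age matters. If the day-old gels agree, repeat on new day-old gels in another session, where a shift points to the laser.

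- For preparation, share one written recipe and confirm pH 7.2 to 7.4 on an aliquot. Use a positive-displacement pipette or weigh the viscous stock, mix thoroughly, and spin briefly in the cold to remove bubbles. Fix the time on ice, gel for 45 to 60 minutes at 37 °C in a humid chamber, and cover promptly with PBS. Wait about 24 hours before cutting, though less may suffice.
- For the laser, measure power after the objective each session, and ask the facility about realignments or pulse-width changes. Keep wavelength, objective, correction collar, scan settings and depth above the glass constant. Check for immersion bubbles too.
- The stock is less likely to be responsible unless results have worsened steadily since March. Check its expiry, and compare with a fresh bottle if it has frozen, developed clumps or changed viscosity.

It is also worth sorting your eight runs by operator, date and time from casting to cutting, which may reveal the answer immediately. Confocal reflection or second-harmonic images will show whether breaks coincide with clumps or bubbles, and fluorescent beads will confirm continuity. Measure widths once the laser's bubbles have cleared, which can take two hours.

For future runs, cut a test ladder in a corner of each gel and work about 20% above the lowest power giving a continuous channel. Set the width with several adjacent passes, which is more reproducible than a single line. If variation persists, please send us the lot number, recipe, pH and power readings, and images.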